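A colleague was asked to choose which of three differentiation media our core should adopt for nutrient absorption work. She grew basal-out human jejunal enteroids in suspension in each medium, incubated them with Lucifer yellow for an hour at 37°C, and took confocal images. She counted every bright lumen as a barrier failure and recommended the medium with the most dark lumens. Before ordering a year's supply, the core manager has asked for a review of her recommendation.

A lumen can brighten because dye leaks between cells or because cells pump it there. In basal-out enteroids, apical efflux pumps face the closed lumen. Differentiated cultures can accumulate Lucifer yellow this way, probably through BCRP, and intact junctions keep it trapped. Her count may therefore have rejected the best epithelium and favored a medium that gives weak transport.

Hold the order and compare the media by dye retention.

1. Confirm polarity in each medium with actin or ZO-1 staining. Tally small, round, thin-walled enteroids separately, since their barriers may be immature.
2. Preload with 100 µM Lucifer yellow at 37°C. Begin with 30 minutes and adjust to the plateau in a pilot time course.
3. Follow about 40 enteroids per medium for 90 minutes with calcium present. Calculate R as luminal intensity divided by adjacent bath intensity, and retention as R(t)/R(0), with time zero at the end of loading.
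4. Add EDTA in excess of the medium's divalent cations and reimage after 30 minutes. Loaded lumens should dim sharply, with R approaching one.
5. Set a retention cutoff that separates untreated from EDTA-treated enteroids. Pass those that load, hold and release the dye. Report those that never load as unresolved, because either leakage or weak pumping could be responsible.
6. In a parallel sample, wash out the bath dye and track background-subtracted luminal signal relative to its starting value. This can expose modest leaks that continued pumping conceals.
7. Load another sample from each medium with the BCRP inhibitor Ko143, since the media may change transport itself.

The evidence for this behavior is narrow, BCRP's role is inferred, and other labs report mixed results. She should use the pilot to establish whether our line accumulates dye. If it does, choose the medium on the fraction confirmed intact, with the unresolved fraction shown alongside.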